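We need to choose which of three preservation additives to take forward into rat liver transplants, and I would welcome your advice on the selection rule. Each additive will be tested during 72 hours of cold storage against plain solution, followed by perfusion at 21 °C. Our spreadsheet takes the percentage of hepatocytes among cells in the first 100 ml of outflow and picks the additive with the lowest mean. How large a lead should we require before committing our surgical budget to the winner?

Change the sample before setting a margin, or you may reject your best additive. Severely injured livers hold back intact hepatocytes until later in perfusion. An additive that reduces injury from severe to moderate could thus raise the early percentage severalfold, while a useless one wins.

Feed the spreadsheet from the accumulated perfusate. Divert the first 100 ml, recirculate about 400 ml for three hours with matched pressure limits, and collect it, well mixed, before any flush. Concentrate at 200 g and stain within an hour. Enter 100 × ASGR1-positive cells lacking CD45 and SE1 / all whole nucleated cells, plus absolute counts.

The evidence is limited and does not cover additives, so first confirm that untreated livers stored for 0, 24 and 72 hours score in ascending order. There is no validated winning margin. Estimate the scatter from those controls to size your groups, then favor an additive whose reduction against plain solution exceeds its statistical uncertainty and comes with lower aspartate aminotransferase, more bile and greater oxygen uptake. Only the transplants can establish viability.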